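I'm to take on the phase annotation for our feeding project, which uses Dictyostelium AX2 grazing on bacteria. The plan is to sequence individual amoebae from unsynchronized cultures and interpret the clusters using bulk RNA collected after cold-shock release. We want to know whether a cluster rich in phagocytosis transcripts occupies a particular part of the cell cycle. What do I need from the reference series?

I need it to run through two divisions. In log-phase axenic AX3, cytokinesis markers are enriched for genes peaking at 5–7 h, ahead of the second division, and growth markers match about 3 h, near the first. Simply calling the most synchronous division M/S could mislabel my clusters. Whether this carries over to AX2 or bacterial feeding is an open question, so those hours are only my starting point.

I'll collect RNA and division counts hourly, then chart mitotic genes, ribosomal protein genes and cluster markers together. This chart matters most, since my cells may divide on another schedule. Even in AX3, the weak early rise is only a qualitative reading of a single series.

Then I'll bin genes by their hour of highest expression and use hypergeometric tests to find each cluster's enriched bins. The later match should have mitosis or cytokinesis annotations, and the earlier match should have translation annotations.

If the chart supports the AX3 timing and I need individual scores, I'll try genes significantly higher at 5–7 h than at 3 h, setting aside 0–2 h. That may sacrifice true M/S genes peaking at 1 h, and the score's reliability has yet to be shown. I'll validate scores and labels against cells staged by PCNA reporter and time since division.

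Why would the less synchronous division give the better match? The cause isn't known. Cold might distort the first M/S phase. Or the markers might belong to a late-G2 program that arrested cells have already passed when released. Both are guesses, and under either one the later window would find these cells.

I'll book sampling through the second division. If cytokinesis markers rise mainly before it and ribosomal genes peak near the first, those will be my late-G2/M/S and growth references. If both run-ups look alike, I'll use the first too.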